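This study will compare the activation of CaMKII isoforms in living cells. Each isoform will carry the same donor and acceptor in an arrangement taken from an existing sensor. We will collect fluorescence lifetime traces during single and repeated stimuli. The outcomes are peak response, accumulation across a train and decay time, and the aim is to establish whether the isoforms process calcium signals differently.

The conventional analysis would normalize the traces and attribute differing decays to the isoforms, but this assumes that all sensors assemble equally well. A design that preserves α holoenzymes appears to disrupt β. Because phosphorylation between neighbouring subunits prolongs activity, such disruption should reduce both duration and accumulation, which normalization cannot restore. Interpretation will therefore depend on the following steps.

1. Size-exclusion chromatography will be the primary check. Each sensor and a singly tagged reference of the same isoform will be expressed separately in HEK293 cells for two days. After sonication in buffered saline and ultracentrifugation, supernatants will be run on Superose 6 with 475 nm excitation and 507 nm emission. We will compare peak areas near the reference with those eluting later, and exclude cleavage by denaturing gel.

2. We will cross-check lysates and a monomeric control by two-photon fluorescence correlation spectroscopy, fitting G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)]. Here T is diffusion time, and w and z are lateral and axial focal radii measured with beads. D = w²/(8T) should be around 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, though our controls take precedence. One value can mask mixtures. Increasing proportions of untagged subunits will probe coassembly.

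3. We will confirm that disabling calmodulin binding abolishes responses and that removing the autophosphorylation site accelerates decay. Unchanged decay will flag a possible lack of sustained activity.

4. Abnormally assembled sensors will receive new linkers, relocated tags or untagged subunits, followed by repeat sizing and imaging. Imaging is essential because the evidence for the β defect comes from lysate, and endogenous subunits might partly compensate.

5. We will compare decay times, accumulation and calibrated amplitudes. Differences that disappear after repair will be treated as probable artefacts, while those persisting between validated sensors will support isoform differences. Without validation, we will report sensor differences and name assembly as a possible cause.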